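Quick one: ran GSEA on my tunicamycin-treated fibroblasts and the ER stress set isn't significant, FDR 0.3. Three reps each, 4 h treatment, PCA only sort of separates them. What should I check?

Check first whether the treatment worked, by plotting normalised counts for HSPA5, DDIT3, HERPUD1, DNAJB9 and TRIB3 in each sample. Four hours of effective tunicamycin usually raises these severalfold, so with your weak PCA separation, my best bet is a weak or uneven response. The pattern across the six samples should tell you which problem you have.

If the markers barely move in any replicate, suspect the dose or stock. Tunicamycin acts only as new unglycosylated proteins accumulate, so low doses and confluent, quiescent fibroblasts can respond slowly. Make a fresh DMSO stock and try 1, 2.5 and 5 µg/ml for 4 and 8 hours on subconfluent cells, with matched vehicle. If the controls already look stressed, check for exhausted medium or overgrowth.

If only two replicates respond, or one control looks treated, look for a missed dose or swapped label, and drop or relabel a sample only with independent evidence. If samples cluster by preparation day or donor, add that to the model, for example `~ batch + treatment` in DESeq2. This alone can rescue the result.

If the markers rise clearly in all three, the experiment is fine and the GSEA setup is the likely problem. Phenotype permutation doesn't work with three per group because there are too few distinct permutations. Run preranked GSEA on all expressed genes using the Wald statistic, with no significance cutoff, and confirm that your gene identifiers match the set. Use the Hallmark unfolded protein response set, since broad GO ER stress sets contain many genes that aren't induced, and testing thousands of sets can worsen the FDR.

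Before paying for more sequencing, run an XBP1 splicing RT-PCR on leftover RNA. In any repeat, include 300 nM thapsigargin for four hours as a positive control. If that works and tunicamycin doesn't, replace the tunicamycin; if neither works, check the assay and try a fresh, early-passage vial of cells.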